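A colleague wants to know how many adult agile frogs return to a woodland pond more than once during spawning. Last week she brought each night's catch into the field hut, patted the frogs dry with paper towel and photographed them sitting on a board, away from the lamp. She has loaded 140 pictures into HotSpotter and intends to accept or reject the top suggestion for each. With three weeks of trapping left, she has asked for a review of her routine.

The photography should change before the next catch. A sitting frog folds away much of its leg pattern. Its muscles and bumpy skin also cast small shadows, even after drying and shading. These obscure real pigment and give HotSpotter false features, so a stranger can outrank the right frog and a recapture gets recorded as a newcomer. Water largely removes the shadows and gloss, while holding the legs exposes the same markings every time.

She should rinse each frog in a separate bath and fill a plain tub with just enough clean, amphibian-safe water to cover it, renewing this whenever bubbles or debris appear. An assistant takes the frog by the ankles, back upwards, and submerges it briefly. The hind legs are drawn gently backwards, neither twisted nor fully straightened, with fingers clear of the shin markings. She then photographs the whole animal through still water, square to its back, with the flash off and an umbrella blocking direct light.

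At the computer, she should take the best frame and apply whichever of a few saved exposure curves shows the pattern best, since skin tone can shift within weeks. All images should face the same way, with body and legs selected, even if that includes fingertips.

Next she should query verified recaptures against a realistically sized catalogue holding one true match each. The false rejection rate at rank k is the number of true matches ranked worse than k, divided by the pairs queried. Its values at 1, 10 and 20 tell her how many suggestions to inspect. She should examine failures for features on shadows or background, and give observers some matchless queries to reveal false acceptances.

Last week's pictures need checking separately, because sitting poses have not been tested directly. Support for underwater holding is itself narrow, so she should repeat the check before working outdoors, across years or on another species.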